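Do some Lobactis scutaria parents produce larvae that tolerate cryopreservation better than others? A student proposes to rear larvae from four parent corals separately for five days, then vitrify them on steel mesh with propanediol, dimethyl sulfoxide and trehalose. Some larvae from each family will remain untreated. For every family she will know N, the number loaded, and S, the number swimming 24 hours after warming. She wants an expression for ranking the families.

Swimmers arise from A surviving larvae, each leaving k swimmers on average. Thus S/N = k(A/N), which equals survival only when k = 1.

These swimmers look normal but have about a third to a half of normal volume, probably through splitting, so k may exceed one.

Therefore count normally shaped, directional swimmers and also size them against each family's same-age controls. Calibrated ellipse fits give V = (4/3)πb²c, with semi-major axis b and semi-minor axis c. Compare histograms and medians. Because volume cannot supply k, rank families by swimmers recovered per larva loaded, showing relative volume too.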